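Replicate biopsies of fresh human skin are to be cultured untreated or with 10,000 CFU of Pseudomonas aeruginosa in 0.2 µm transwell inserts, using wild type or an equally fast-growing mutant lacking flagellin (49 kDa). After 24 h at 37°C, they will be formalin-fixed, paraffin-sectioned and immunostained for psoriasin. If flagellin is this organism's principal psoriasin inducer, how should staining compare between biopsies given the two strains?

Let's imagine we end up with matching staining for both strains, even though they grew equally and the untreated skin looked healthy. Which step could have hidden a real flagellin effect?

We might first suspect the membrane, since none of those controls shows that the inducer crossed it. The pores are 200 nm wide, while a 49 kDa flagellin monomer is on the order of 10 nm long. The bacteria and long filaments stay behind, but shed monomers pass readily, and monomers are what TLR5 recognises, so bacterial contact is unnecessary. Our 10,000 CFU should reach roughly a hundred million or more within about half a day. With flagellin active at nanograms per millilitre, the membrane would have to remove nearly all of it to erase the response, which is unlikely. It also treats both strains alike.

Next we might ask whether flagellin reaches living keratinocytes through the stratum corneum. Purified protein alone could struggle, but dense Pseudomonas cultures release rhamnolipids, surfactants that can pass the filter and help it penetrate. The biopsies also have cut edges. We should still have several hours of exposure, enough for psoriasin protein to accumulate.

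Finally, could wounding or other bacterial products raise psoriasin so far that the difference disappears? Some background is likely, particularly at edges and around follicles, but it would need to approach maximal staining. The untreated biopsies would reveal that much wound response, and if flagellin is the principal inducer, the other products should contribute only modestly.

So we expect clearly stronger psoriasin staining with wild type, mainly in the suprabasal and upper epidermis. Biopsies given the flagellin-deficient mutant should stain weakly, at or a little above the untreated level. We can run the experiment as planned and compare matched regions of epidermis away from the cut edges.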